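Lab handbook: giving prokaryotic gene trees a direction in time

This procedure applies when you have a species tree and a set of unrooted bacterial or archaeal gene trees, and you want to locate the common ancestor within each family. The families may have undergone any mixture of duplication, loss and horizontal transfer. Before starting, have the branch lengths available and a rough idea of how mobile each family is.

Most people first try parsimonious reconciliation at its defaults, then cheapen transfer for mobile families. Both habits cost accuracy.

1. Change the loss/duplication/transfer costs from 1/2/3 to 1/2/5. Dearer transfer yields truer roots in simulated prokaryotic families, even transfer-rich ones.

2. Use those roots when events are few and the species tree is dependable, because that is where reconciliation excels in simulation.

3. Heavy transfer skews roots tipward despite the change. For such families, and for moderate transfer with trees built from sequences, take the most clocklike root by running minimal ancestor deviation.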